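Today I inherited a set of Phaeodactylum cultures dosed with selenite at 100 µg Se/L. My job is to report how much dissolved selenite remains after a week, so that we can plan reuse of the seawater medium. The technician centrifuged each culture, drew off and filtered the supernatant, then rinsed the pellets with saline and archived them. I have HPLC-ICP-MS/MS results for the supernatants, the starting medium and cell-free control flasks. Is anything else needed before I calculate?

The saline rinse makes me pause briefly. It can leave selenite on cell surfaces, which matters when someone extracts a pellet and calls everything in it intracellular. If that were my task, I would want three centrifugal washes containing 25 mM phosphate, checked against the resulting extracts.

But my measurements are of supernatant, collected before any rinse touched the cells. Nothing done to the pellets afterward can change those numbers. Selenite stuck to a cell has left the solution just as surely as selenite taken inside, and what remains dissolved is exactly what I was asked for. The existing samples will do.

I'll check the calibration and spike recovery in seawater as I always do, apply the dilution factors, and average the replicate flasks. The percentage remaining is 100 times the final concentration divided by the starting concentration. The cell-free flasks will show any change unrelated to the algae. Then I'll send over the concentrations with their spread, describing the difference as selenite lost from solution.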